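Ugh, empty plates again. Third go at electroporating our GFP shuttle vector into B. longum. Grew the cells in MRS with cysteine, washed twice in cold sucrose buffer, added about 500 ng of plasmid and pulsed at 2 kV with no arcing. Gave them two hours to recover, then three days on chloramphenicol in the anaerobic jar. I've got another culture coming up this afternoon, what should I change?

My best bet is that your strain is cutting up the plasmid, since restriction is the usual barrier in B. longum. Changing the DNA source takes a few days, so use today to improve the odds and run controls.

Harvest at an OD600 of 0.4 to 0.6, wash three times in ice-cold 0.5 M sucrose with 1 mM ammonium citrate at pH 6, and concentrate about 100-fold. Use 1 to 3 µg of desalted plasmid, with 2.5 kV, 25 µF and 200 ohms in a 2 mm cuvette. Immediately add warm, pre-reduced medium, recover anaerobically for three hours, and plate everything. Use 2 to 5 µg/mL chloramphenicol, since E. coli doses can kill real transformants, and wait five days.

Plate pulsed and unpulsed cells without antibiotic, plus a no-DNA control with it. If neither plain plate grows, suspect oxygen or handling. If only pulsed cells die, lower the voltage. If both grow well, suspect restriction or the vector, and try a plasmid known to work in B. longum.

For restriction, remake the plasmid in dam/dcm-negative E. coli and compare it with your current prep. Methylation from ordinary cloning strains or another Bifidobacterium, even another B. longum, may give no protection and can make things worse. Failing that, use a host expressing your strain's methyltransferases, or move the project to an easier strain such as 105-A. Screen colonies by PCR, because GFP needs oxygen to fluoresce.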